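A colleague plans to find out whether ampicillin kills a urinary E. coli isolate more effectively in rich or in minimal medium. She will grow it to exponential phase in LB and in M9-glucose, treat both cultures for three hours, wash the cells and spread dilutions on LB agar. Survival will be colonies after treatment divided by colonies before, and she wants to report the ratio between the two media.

The counting step needs to change. Her ratio assumes that plates recover survivors equally well from both cultures. Yet for at least one uropathogenic strain given ampicillin in M9-glucose, LB agar finds about 50-fold fewer survivors than liquid recovery or imaging. Dividing by the untreated count cannot cancel a loss that arises after washout.

She should count the M9 arm by most probable number (MPN). Pass 50 µL of washed cells serially through 450 µL volumes of drug-free M9-glucose, in triplicate in 48-well plates. Limit evaporation, allow several hours of lag plus about 28 doublings, and convert the pattern of turbid wells with an MPN table.

The LB arm needs checking too, using drug-free LB. Plates suggest more killing than imaging there as well, although that evidence compares colony loss with lysis.

Alongside MPN, she should plate each sample before and after treatment, resolving any pretreatment mismatch first. Agreement within about fivefold, MPN's own error, in both media would justify plates. Until then, both arms should be counted in liquid.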